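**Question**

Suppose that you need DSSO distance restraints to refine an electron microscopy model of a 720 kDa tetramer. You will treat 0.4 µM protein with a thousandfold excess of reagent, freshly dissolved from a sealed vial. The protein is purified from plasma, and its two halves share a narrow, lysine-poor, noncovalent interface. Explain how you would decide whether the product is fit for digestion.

**Model answer**

Hydrolysed reagent is the common fear, but this stock is fresh.

The real difficulty is that a delicate association must endure treatment and then inspection. Procedures often remove more than intended, and loosely held partners go first. Similarly, precipitating and unfolding newly made proteins can lower their import into mitochondria, probably by stripping off helper proteins.

Here the loosely held partners are the halves. A native gel can show them apart after DSSO treatment even though they remain together in solution, perhaps because modified lysines weaken the interface and prolonged electrophoresis separates it. A usable batch would be condemned.

I would therefore decide by size-exclusion chromatography, comparing quenched and untreated protein at similar concentrations in physiological buffer. The resin must resolve tetramer from species of half and twice its mass. I would digest fractions matching the untreated peak, discarding the batch only if too little remained. I would not demand a strong fully linked SDS band, since extra reagent cannot bridge a contact lacking suitable residues.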